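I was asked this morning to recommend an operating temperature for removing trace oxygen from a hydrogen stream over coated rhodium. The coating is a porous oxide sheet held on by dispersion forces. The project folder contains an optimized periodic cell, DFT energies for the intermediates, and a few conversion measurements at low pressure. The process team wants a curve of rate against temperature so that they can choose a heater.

A weakly held sheet usually has no known lateral position during reaction, so energies calculated beneath it depend on an assumption. That assumption can be worth over half an electronvolt in one barrier, potentially enough to change my heater recommendation.

I could freeze the oxide, but that would stop it rising over adsorbates without settling where it belongs. I need two complete pathways from the starting cell. In one I will relax the oxide entirely. In the other I will retain each oxide atom's x and y and relax z. I cannot assume that either will always be slower.

The stored energies also miss the barriers to crossing the coating, so both pathways need reactant entry and water escape. I will feed each into its own kinetic model. If getting in limits the rate, the surface disagreement may hardly affect my curve, although water could accumulate at process pressure.

I have little evidence about this particular coating, so I will check both curves against the conversion data and give the team a temperature range.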